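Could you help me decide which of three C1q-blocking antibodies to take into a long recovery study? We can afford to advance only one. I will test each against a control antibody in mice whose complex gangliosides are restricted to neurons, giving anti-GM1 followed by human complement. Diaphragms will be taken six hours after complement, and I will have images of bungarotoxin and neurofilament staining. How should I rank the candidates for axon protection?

The usual ranking uses neurofilament signal over endplates, but that could make you discard an effective antibody. In this model, injured terminals often fragment yet stay stained at six hours, and signal software can miss protection entirely.

Rank on shape instead. Fix your criteria first, select endplates by bungarotoxin alone, and score them blind. Distinct, continuous branches are normal. Fragmented or absent staining is abnormal, whatever the brightness. Calculate the percentage normal for each mouse, treat mice as replicates, and advance the candidate that best preserves that percentage relative to control.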